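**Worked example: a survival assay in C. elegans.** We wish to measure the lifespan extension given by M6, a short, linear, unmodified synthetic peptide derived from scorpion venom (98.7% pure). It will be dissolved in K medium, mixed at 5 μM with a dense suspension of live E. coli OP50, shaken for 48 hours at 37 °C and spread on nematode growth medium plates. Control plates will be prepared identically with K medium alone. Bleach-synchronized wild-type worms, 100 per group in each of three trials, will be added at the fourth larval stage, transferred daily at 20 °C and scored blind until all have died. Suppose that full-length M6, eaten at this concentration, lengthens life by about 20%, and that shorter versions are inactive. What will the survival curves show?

The outcome depends on how much intact M6 reaches the worms. Before plating, it spends 48 hours at 37 °C with a dense suspension of live bacteria. E. coli has envelope and cytoplasmic peptidases, imports small peptides as nutrients, and releases further enzymes as starving cells lyse. A short, linear peptide with unprotected ends has little defence, and 5 μM is a tiny supply for that many cells. Even a half-life of six hours, as a rough illustration, would leave under 1%. Degradation would then continue on the lawn, and the fragments are inactive.

Bacterial products made in response to M6 could conceivably alter lifespan instead. However, digesting this much peptide adds negligible nutrient compared with the peptone in the plates, so a sizeable indirect effect is unlikely.

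The treated and control curves will therefore most likely overlap, with little or none of the 20% extension. That would reflect loss of the peptide and would not show that M6 is inactive. The incubation should be dropped, and fresh M6 added just before each daily transfer to killed, washed bacteria, preferably heat-treated to inactivate peptidases, with matching food for controls. Measuring full-length M6 by LC-MS at preparation and after a day on the plate would confirm exposure.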